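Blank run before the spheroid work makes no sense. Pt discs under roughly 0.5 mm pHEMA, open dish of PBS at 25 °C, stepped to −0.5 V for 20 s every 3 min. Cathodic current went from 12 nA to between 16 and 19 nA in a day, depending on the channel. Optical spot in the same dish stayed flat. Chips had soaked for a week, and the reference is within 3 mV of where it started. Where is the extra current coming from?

My best bet is the pulsing itself. Under thick pHEMA, frequent pulses can raise the current unevenly across channels, even when oxygen has time to replenish. The mechanism is uncertain.

Run three fresh chips hourly and three every 3 minutes for a day. If the hourly ones hold steady, pulse less often. Drift may scale with pulse count, so try 30 minutes for roughly 5% a day, and check it. Gel this thick responds slowly, so you lose little.

If both rise, suspect saline under the insulation, platinum activation or lifted gel. Compare voltammograms in nitrogen-purged PBS with earlier scans or a spare chip. Much larger capacitance or a sloping baseline suggests failed insulation, so dry and reseal with epoxy, or swap chips. A similar background with the oxygen wave in air shifted positive suggests activation. Only then try pulsing until drift is below about 1% over several hours.

Check under the stereoscope for lifted gel, and recoat affected chips after methacrylate silane treatment. Before adding spheroids, recalibrate at zero and air saturation, and drop any channels still drifting.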